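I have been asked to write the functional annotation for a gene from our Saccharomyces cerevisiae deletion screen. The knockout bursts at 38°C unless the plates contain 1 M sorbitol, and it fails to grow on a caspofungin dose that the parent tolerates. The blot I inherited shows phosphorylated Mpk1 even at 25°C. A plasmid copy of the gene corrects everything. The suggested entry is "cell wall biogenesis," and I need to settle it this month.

These readouts report wall stress, which depends on internal pressure as well as wall strength. Trapped glycerol could produce all three despite a fortified wall, and plasmid rescue fits either cause. I will follow A600(t)/A600(0) of washed log-phase cells in water with 150 µg/ml Zymolyase 20T, including wild-type and no-enzyme controls. I will also measure glycerol in unstressed cells and delete both GPD1 and GPD2 in the knockout. Slow digestion, high glycerol and suppression would favor glycerol homeostasis. The suggested entry needs fast digestion, normal glycerol and no suppression.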